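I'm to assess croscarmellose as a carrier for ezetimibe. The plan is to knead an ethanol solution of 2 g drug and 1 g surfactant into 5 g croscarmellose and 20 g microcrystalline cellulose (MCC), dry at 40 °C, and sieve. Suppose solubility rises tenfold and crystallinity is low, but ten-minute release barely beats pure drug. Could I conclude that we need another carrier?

One ingredient, wanted only for flow, goes through the wet stage with everything else. Whatever is present as a solvent leaves can become part of the resulting structure, and structure can change how quickly a solid gives up its contents without changing how much eventually dissolves.

Here that ingredient is MCC, most of my powder. It might form a slow-releasing matrix, though that mechanism is unproven. Neither solubility nor drug crystallinity would warn me, and I could discard a good carrier because of my mixing order.

So no, I couldn't. Drying with MCC can slow release or speed it, and labs disagree for unknown reasons. With ezetimibe, holding it back can roughly double early release. I'll knead the solution into the 5 g of croscarmellose alone, dry for a day at 40 °C, sieve to 0.3–0.85 mm, and then blend in the 20 g of MCC. Before judging the carrier, I'll compare its early dissolution with both a dry blend and the original preparation, matching the two dispersions in composition and sieve fraction.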